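When a binding capacity is limited, whatever fills it excludes something else. A mutant of the immune sensor RIG-I, unable to release host RNA, collects more RNA than normal from infected cells. Yet that RNA stimulates reporter cells even less than dilution predicts, probably because host RNA displaces viral RNA. A large total can conceal a shortage of the useful part.

**Exercise**

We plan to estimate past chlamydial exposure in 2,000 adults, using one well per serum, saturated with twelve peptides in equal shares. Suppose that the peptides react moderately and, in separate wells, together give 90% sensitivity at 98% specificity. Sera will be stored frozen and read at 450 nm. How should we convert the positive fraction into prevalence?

**Solution**

The sensitivity describes components working alone, but the survey makes them share a surface. Sharing leaves each with less, however full the surface is. The well corresponds to the sensor, a serum's recognised peptide to viral RNA, and the remaining peptides to host RNA. Weak responders may turn negative, so correcting with 90% would understate exposure.

Pooled peptides typically give less signal than a serum's best one, even with surplus antigen. The probable reason is particular to antibodies: identical peptides lie too far apart for both arms to grip. Strong peptides withstand this, but moderate ones may lose twenty points of sensitivity or more.

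Findings vary between laboratories, especially for small pools, so first run known positives and negatives both pooled and separately, with identical detection. Set the pool's own cutoff and confirm its performance on independent sera. Using those values, calculate prevalence as (positive fraction + specificity − 1)/(sensitivity + specificity − 1). If sensitivity is unacceptable, survey with separate wells.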